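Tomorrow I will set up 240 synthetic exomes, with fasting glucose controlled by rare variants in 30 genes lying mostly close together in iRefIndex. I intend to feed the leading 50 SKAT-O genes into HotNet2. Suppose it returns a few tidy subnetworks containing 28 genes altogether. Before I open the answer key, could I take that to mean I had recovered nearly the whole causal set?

No, I should expect fewer than half of those 28 to be causal. Heating 50 genes drags precision that low, however tidy the modules look. Allowing only genes below 0.05 FDR (false discovery rate) would lose sensitivity or prevent a run altogether.

A better input is everything below 0.5 FDR, topped up by rank to 20 genes if necessary. Even then, my small cohort should give only about 50% precision at the best edge threshold. I'll give that set −log p heat and leave all other genes at zero.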